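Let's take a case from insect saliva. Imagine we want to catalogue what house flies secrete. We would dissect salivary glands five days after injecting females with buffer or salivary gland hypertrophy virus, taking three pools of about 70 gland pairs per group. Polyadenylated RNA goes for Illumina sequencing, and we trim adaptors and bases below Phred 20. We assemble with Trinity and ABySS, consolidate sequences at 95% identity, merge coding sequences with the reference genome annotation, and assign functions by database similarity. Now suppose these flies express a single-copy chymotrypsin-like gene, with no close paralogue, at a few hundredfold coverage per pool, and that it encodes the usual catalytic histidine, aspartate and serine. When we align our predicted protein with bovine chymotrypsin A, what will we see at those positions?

I start by asking whether anything between the fly's transcript and my predicted protein could change a catalytic codon. Short-read assembly works best on well-covered transcripts that are distinct from their neighbours and vary little between the sampled individuals, so those are the properties I need here.

My first worry is that a sequencing or assembly error could make an ordinary enzyme look inactive. At Phred 20 the error rate is about one in a hundred, and most retained bases will be much better. With a few hundred reads per position in each pool, a wrong base would have to outvote the right one, which random errors won't do. Chimeric assembly and merging at 95% identity can mix up members of protease families, but this gene has no close paralogue to be mixed with. A faulty reference model could omit an exon, yet a deeply covered transcript from two assemblers should supply the complete coding sequence and expose the discrepancy.

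I also wonder about the material, since pooled flies carry multiple alleles and infected glands contain abundant viral RNA. Allelic variation can split contigs, but it should fall mostly at synonymous or tolerant sites, and an inactive allele would have to be common to become the consensus. Viral RNA takes up sequencing capacity, but the stated coverage is already ample.

Finally, the comparison relies on a fly protein aligning properly with a mammalian one. Their signal peptides, propeptides and loops will differ, shifting the raw residue numbers. However, the catalytic residues sit in conserved motifs, typically resembling TAAHC, DIAL and GDSGGP, which anchor the alignment well.

I therefore expect to see an intact catalytic triad, with histidine opposite His57, aspartate opposite Asp102 and serine opposite Ser195 in bovine chymotrypsinogen numbering. I would catalogue it as a chymotrypsin-like serine protease predicted to be active.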